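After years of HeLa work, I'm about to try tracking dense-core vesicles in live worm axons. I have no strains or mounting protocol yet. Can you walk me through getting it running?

Start with an existing integrated IDA-1::GFP strain, which labels dense-core vesicle membranes. Check the Caenorhabditis Genetics Center or ask a lab that has published tracking data. Tagged neuropeptides such as NLP-21 are better if you want to follow cargo.

1. Grow worms at 20°C on OP50-seeded NGM plates, and pick L4s the day before imaging.
2. Make a 5 to 10% agarose pad in M9, flattened between slides with tape spacers.
3. Put five to ten young adults in about 1 µl of 0.1 µm nonfluorescent polystyrene beads and add a No. 1.5 coverslip. If they wriggle, try 1 to 5 mM levamisole, keeping it consistent. Avoid azide, which stops transport.
4. Use a spinning disc with a 60x or 100x objective, at about 20°C. Switch off your 37°C incubator well beforehand.
5. Choose a straight axon near the coverslip and note where its cell body lies. Record one plane at 3 to 5 frames per second for a minute, finishing within 20 minutes of mounting.
6. Make kymographs in Fiji and measure speed, flux and pauses, treating each animal as a replicate.

Expect runs of roughly 1 to 2 µm per second. If stationary puncta hide the traffic, bleach a stretch of axon and watch vesicles move into it.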